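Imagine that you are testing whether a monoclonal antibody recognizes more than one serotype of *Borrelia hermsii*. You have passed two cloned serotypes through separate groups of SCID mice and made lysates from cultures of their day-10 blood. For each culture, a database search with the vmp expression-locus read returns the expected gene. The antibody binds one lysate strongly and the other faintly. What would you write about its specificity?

If you wrote "cross-reactive," you might be blaming the antibody for something in your lysate. The faint signal could come from cells that have switched to the very protein it recognizes.

How could that happen in a mouse with no antibodies? Well, the bacteria switch on their own. Antibodies clear the founder, and without them the founder simply stays on among its switched descendants. By day 10, you should expect detectable mixtures in most cultures. Your search reported the best match, which cannot establish purity.

So open the traces and look for overlapping peaks. Digest each amplicon beside that of its inoculum, include uncut product, and look for extra bands that survive complete digestion. Then prepare fresh material from an earlier harvest with minimal outgrowth, and type that too. You could try day 3, but its support is thin and comes from immunocompetent animals, so check serial samples in your SCID mice. For a specificity claim this strict, consider testing the antibody against each recombinant Vmp as well.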